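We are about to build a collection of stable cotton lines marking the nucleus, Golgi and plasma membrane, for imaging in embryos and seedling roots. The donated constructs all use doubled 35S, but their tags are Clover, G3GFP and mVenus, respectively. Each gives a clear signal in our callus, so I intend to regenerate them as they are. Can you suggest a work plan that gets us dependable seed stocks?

Replace the G3GFP tag with sfGFP or Clover before investing months in culture. Good callus signal can overstate what you will see later. G3GFP becomes pale in cotton somatic embryos, although doubled 35S still gives strong signal from the other two at four months.

Next, validate each tag in differentiated tissue. mVenus works in callus, roots and leaves, but has been checked less widely, so include embryos. Regenerate it beside Clover with the same vector, promoter and targeting signal, using several independent lines and empty-vector controls.

Hold imaging settings constant within each color. In callus, equivalent embryo stages and regenerated organs, subtract background and follow the ratio of candidate to Clover signal. Across colors, only the change in that ratio is informative. A decline shared by independent lines points to the tag, whereas fading of both calls for a look at the promoter or tissue. Existing guidance is qualitative and comes from one cultivar, so let your own lines decide.

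Run PCR and a western blot before rejecting faint plants, and bulk seed once fluorescence and the transgene segregate together.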